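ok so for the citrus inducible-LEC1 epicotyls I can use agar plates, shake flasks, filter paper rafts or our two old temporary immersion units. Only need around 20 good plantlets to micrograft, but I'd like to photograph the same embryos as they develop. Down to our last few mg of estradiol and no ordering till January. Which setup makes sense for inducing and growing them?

Use agar plates. Embryos stay put for photographs, 20 plantlets is a realistic yield, and flasks or immersion units would use more estradiol.

1. Make a 10 mM stock in DMSO (2.7 mg/mL) and freeze aliquots in the dark. Each milligram supplies about 730 mL at 5 µM, a reasonable starting dose.
2. Add it to cooled medium and pour fresh 60 mm plates, 10 mL each.
3. Induce around 60 segments in darkness for two to four weeks, transferring weekly.
4. Once embryos form, withdraw estradiol so they mature, then germinate in the light with about 1 mg/L GA3.

Number the explants and photograph through the lid with an orientation mark and scale. Rafts are your fallback if explants brown on agar, since you can change medium without disturbing them. If crowded embryos stay globular, try a few fresh segments on inducer-free agar, each under an estradiol-soaked alginate bead. Local induction may give fewer embryos that mature better, though it's unproven in citrus.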